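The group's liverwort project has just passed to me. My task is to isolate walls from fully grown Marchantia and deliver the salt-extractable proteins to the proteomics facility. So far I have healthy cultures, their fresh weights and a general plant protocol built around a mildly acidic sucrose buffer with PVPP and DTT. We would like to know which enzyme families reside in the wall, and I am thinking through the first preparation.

I get only one chance to control oxidation, and it comes before the blender starts. If I trust DTT by itself, these thalli are likely to give me a blackish extract in which oxidized phenolics have latched onto proteins. Passing that through a gel filtration resin would leave it dark. Even an ordinary total phenolic reading would not change my mind, because Marchantia resembles well-behaved Brachypodium on that measure.

I therefore need TCEP, which retains its reducing power in acid. My grinding mixture will be 5 mM sodium acetate, 0.4 M sucrose and 1% PVPP, freshly supplemented with 10 mM TCEP, 20 mM DTT and protease inhibitors. I will set the pH to 4.6 last, since the hydrochloride salt of TCEP swamps such dilute acetate. Only then will I add tissue.

The case for this recipe is mostly visual, backed by workable proteomics, and the mechanism is unsettled. I will try my oldest culture first and continue if the eluate is only lightly browned and resolves into consistent bands on SDS-PAGE.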